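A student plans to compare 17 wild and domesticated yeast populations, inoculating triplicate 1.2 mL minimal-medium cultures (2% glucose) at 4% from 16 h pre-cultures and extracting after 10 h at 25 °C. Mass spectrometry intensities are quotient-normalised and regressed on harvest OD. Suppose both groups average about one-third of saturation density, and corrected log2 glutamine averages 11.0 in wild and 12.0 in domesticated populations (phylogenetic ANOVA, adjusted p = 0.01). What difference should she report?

If the glutamine difference were misleading despite sound controls, the likeliest source would be the fixed harvest time. Populations differ in lag and growth rate, and glutamine responds to nutrient depletion. One group might have reached the diauxic shift while the other was still fermenting, and a regression on OD would not necessarily remove such an abrupt change in physiology.

The densities make this unlikely. If the pre-cultures were near saturation, growth from 4% to about 33% represents roughly three doublings in 10 h, which is reasonable for minimal medium at 25 °C. That is enough growth to leave lag behind, while substantial glucose and nitrogen should remain. Both groups also average the same fraction of saturation. To create a twofold difference, many populations in one group would have to be stalled or starved while the other group grew normally, and nothing here suggests that. Modest differences in stage are more likely to add scatter.

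The correction itself could also mislead. Regressing on OD can distort a group effect when density and group are confounded, but similar mean densities leave little room for that. Quotient normalisation assumes that most metabolites do not shift together, and there is no indication of the broad, roughly twofold shift needed to manufacture this result. It does mean that glutamine is measured relative to the overall metabolite profile.

The difference is 12.0 − 11.0 = 1.0 log2 unit. She should report that normalised, OD-corrected glutamine is about twofold higher in domesticated than in wild populations, as a ratio of geometric means (phylogenetic ANOVA, adjusted p = 0.01). This is a difference in relative abundance associated with domestication, measured during growth in glucose minimal medium.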